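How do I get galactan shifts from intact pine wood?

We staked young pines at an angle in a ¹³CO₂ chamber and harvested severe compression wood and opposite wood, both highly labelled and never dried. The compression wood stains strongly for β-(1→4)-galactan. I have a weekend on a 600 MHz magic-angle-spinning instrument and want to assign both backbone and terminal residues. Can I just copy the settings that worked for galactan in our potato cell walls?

Fast-recycling direct-polarisation INADEQUATE suits potato, but resolves compression-wood galactan poorly because it is relatively immobile and disordered, even when never dried. Record both woods identically by cross-polarisation proton-driven spin diffusion (CP-PDSD), using 30 ms mixing to keep transfer mostly within residues. Take C4 slices at 78.5 ppm (4-linked) and 69.5 ppm (terminal). For each, calculate compression − k × opposite, initially matching cellulose at 89 ppm. Assign peaks that stay put as k varies, checking for a full galactose pattern. Opposite wood contains some galactan, so don't quantify from the differences.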